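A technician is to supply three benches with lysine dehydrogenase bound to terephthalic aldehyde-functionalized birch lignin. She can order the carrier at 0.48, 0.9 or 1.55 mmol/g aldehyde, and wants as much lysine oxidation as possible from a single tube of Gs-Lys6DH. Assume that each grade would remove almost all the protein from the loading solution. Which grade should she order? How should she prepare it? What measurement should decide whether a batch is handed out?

Which grade should she order?

She should order 1.55 mmol/g. Keeping reactive groups sparse usually aims to limit distortion, but this enzyme recovers roughly thirty times more activity on dense lignin than on sparse lignin.

How should she prepare it?

She should coat it with polyethyleneimine, which binds the enzyme reversibly and gives another two- to threefold. Each 0.5 g is incubated for 16 h with 5 mL of the branched 60 kDa polymer (10 mg/mL in 100 mM bicarbonate, pH 10). It is filtered, reduced for 1 h with 5 mL of sodium borohydride (1 mg/mL) and washed. It then receives 5 mL of enzyme (0.5 mg/mL in 10 mM phosphate, pH 8) for 1 h at 25 °C.

What measurement should decide whether a batch is handed out?

Recovered activity should decide, because uptake is nearly complete for good and poor preparations alike. She divides the washed solid's total activity by the activity offered, expecting a modest fraction, and portions out the coated 1.55 mmol/g powder by the measured units each bench needs.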